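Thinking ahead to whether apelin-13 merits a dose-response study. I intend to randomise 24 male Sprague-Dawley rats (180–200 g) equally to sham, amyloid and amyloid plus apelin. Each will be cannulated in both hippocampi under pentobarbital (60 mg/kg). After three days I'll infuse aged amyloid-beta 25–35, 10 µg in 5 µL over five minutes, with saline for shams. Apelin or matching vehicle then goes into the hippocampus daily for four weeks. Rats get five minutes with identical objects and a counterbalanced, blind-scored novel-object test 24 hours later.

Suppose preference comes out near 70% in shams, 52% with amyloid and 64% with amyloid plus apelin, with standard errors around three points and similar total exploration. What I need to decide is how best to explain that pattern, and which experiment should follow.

If this result eventually led you astray, where would the mistake have entered? One candidate is damage from the cannulas and infusions, since 5 µL is substantial for a hippocampus and four weeks of injections add to it. But your shams share that handling and still reach 70%. Injury would have to be considerably worse in the amyloid group to produce an 18-point deficit, and randomisation with matched infusions makes that unlikely. It might sensitise the tissue to amyloid, but the difference would still depend on the peptide.

The step your controls can't see is continuing apelin up to testing. A short-lived boost to encoding or consolidation could raise preference without reducing any amyloid damage. That is plausible for a neuroactive peptide delivered directly into the hippocampus, and similar exploration only argues against gross motor or motivational effects. However, it would change the mechanism you could claim, while leaving the benefit real.

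The best explanation is that amyloid impairs 24-hour recognition and apelin lessens that impairment. The 12-point improvement is about 2.8 times the standard error of the difference, which is roughly 4.2 points. It recovers about two-thirds of the deficit, although the remaining six-point gap is too uncertain to distinguish partial from full recovery.

I would go ahead with the dose-response study, using vehicle and three doses in amyloid rats, plus shams given vehicle or apelin. Retest with new objects after a week or so of washout, and collect hippocampal histology. A lasting benefit with preserved neurons would support protection, whereas one that disappears on withdrawal would suggest symptomatic improvement.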